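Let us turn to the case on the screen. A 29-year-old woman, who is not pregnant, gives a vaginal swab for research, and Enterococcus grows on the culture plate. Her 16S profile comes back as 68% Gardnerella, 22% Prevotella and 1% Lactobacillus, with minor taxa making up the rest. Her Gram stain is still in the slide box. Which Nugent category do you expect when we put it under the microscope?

Your first instinct is to add up the morphotype points, and here you should. Scarce lactobacilli give three or four, and crowds of small rods give another four, so predict 7–10.

That arithmetic can mislead when Enterococcus or Staphylococcus dominates and the scored organisms are all scarce. Such smears most often read 0–3, although the sum says intermediate. But look at her profile. Whatever grew on the plate, nine tenths of her reads come from the very rods that Nugent scoring counts. Expect a high score, and then read the slide.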